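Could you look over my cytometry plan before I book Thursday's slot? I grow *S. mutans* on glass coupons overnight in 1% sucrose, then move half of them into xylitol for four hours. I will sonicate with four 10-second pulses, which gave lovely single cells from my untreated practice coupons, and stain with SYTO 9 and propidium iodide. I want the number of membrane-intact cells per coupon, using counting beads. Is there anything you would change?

Set the sonication using your xylitol coupons. Xylitol can toughen a biofilm within four hours, probably through a lectin that grips matrix glucans. Leftover clumps would be filtered out, gated out or counted once, mimicking cell loss.

Before Thursday, try 4, 8, 12 and 16 pulses on spare coupons from both groups. Across three or more brightfield views, measure the share of cell area in objects bigger than pairs. Use the fewest pulses that disperse the tougher group on every coupon, checking that both shares are similarly low and that the extra pulses leave control cells undamaged.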